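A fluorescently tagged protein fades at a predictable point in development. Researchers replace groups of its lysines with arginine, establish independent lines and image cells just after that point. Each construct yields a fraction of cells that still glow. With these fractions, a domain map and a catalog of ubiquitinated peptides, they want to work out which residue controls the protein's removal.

Start with what produces the signal. In a simple model without new synthesis, the amount remaining is A × exp[−(k + u)t], where A is starting abundance, k is the programmed degradation rate, u covers other losses and t is elapsed time.

Replacing the controlling lysine lowers k. Replacing its neighbors might lower A or raise u, since arginine preserves charge without necessarily preserving structure. Either change can leave cells dark despite the lower k. These mechanisms are plausible but unproven, and their frequency is unknown.

It follows that a dark block mutant cannot exclude its domain, and replication only repeats the ambiguity. To isolate k, minimize substitutions. Rank lysines by the peptide catalog, including those inside negative blocks, then mutate the leaders singly and as one small set.

Next, estimate A against wild type before fading starts. A low value undermines a negative result, while a normal value leaves later changes in u possible.

Finally, require persistence in stage-matched cells across lines, and split positive sets into the suspected residue and the remainder. Persistence with only the former localizes the effect.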